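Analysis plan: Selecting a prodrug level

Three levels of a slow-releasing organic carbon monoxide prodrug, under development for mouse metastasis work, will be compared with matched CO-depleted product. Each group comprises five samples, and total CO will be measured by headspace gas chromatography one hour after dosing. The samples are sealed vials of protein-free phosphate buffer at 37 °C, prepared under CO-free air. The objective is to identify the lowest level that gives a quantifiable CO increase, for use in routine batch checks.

Selection will rest directly on measured CO. That criterion misleads when a therapeutic dose is chosen from organ samples, where a large endogenous pool can mask an effective addition. These vials contain only buffer, so there is no such pool, and CO release is itself the property of interest. We will convert peak areas using gas standards, subtract the matched control mean and report each difference with its 95% confidence interval. The lowest level whose interval lies above zero and whose readings exceed the quantification limit will be adopted.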